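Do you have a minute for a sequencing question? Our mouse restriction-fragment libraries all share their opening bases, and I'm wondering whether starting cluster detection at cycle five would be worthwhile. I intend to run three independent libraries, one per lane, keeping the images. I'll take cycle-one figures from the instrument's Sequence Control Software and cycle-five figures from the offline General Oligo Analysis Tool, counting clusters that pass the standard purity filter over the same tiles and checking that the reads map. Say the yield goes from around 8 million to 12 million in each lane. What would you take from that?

There is a good physical reason to expect a gain. When every cluster has the same opening bases, neighbours light up in the same channel and are hard to separate. Starting where the sequences diverge lets the software resolve them, provided the shared stretch has ended by cycle five.

Your comparison does change the program along with the starting cycle, so some of the difference could come from the software. To explain the whole result, though, the offline tool would have to recover 50% more passing clusters from identical images. These are Illumina's implementations of closely related analyses, and with matching versions and filter settings I would expect a much smaller difference. Running the offline tool from cycle one on a few tiles would measure that contribution cheaply.

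The extra clusters could also be noise or duplicate detections, but four million spurious objects per lane are unlikely to pass the standard purity filter and yield mapped reads. A similar mapping rate, with no jump in adjacent identical reads, would settle that.

I would take the rise from 8 to 12 million in all three lanes as a real gain of about 50% in usable yield, most likely due mainly to locating clusters on diverse sequence. It would be worth adopting for these libraries. The size of the benefit will depend on loading, with less to recover in sparsely populated lanes.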